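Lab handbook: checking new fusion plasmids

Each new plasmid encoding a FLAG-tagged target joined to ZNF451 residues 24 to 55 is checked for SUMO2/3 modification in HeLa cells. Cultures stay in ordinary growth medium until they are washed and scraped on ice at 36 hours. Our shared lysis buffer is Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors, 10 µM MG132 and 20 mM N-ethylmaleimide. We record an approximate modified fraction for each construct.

MG132 given to living cells can lower this module's output, probably by exhausting free SUMO2/3. Results differ between labs, so check any such treatment against vehicle. Here the drug first meets the sample at lysis, when N-ethylmaleimide and EDTA halt conjugation, so it cannot divert the SUMO supply. Proceed as usual.

1. Include the unfused target, a noncleavable target-SUMO2 standard and a fusion with both SUMO-interacting motifs mutated. These provide a baseline, a scale and an inactive control, which a single mutant cannot reliably supply.
2. Lyse in the shared buffer as written, keeping it cold. Its N-ethylmaleimide also prevents SUMO proteases from stripping the target.
3. Immunoprecipitate through FLAG, because modification can be hard to see in whole lysate.
4. Blot for SUMO2/3 and FLAG, and divide the first signal by the second to correct for recovery.
5. Divide that ratio by the standard's ratio and record the result. Mark it as approximate, since several SUMOs on one molecule raise the value.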